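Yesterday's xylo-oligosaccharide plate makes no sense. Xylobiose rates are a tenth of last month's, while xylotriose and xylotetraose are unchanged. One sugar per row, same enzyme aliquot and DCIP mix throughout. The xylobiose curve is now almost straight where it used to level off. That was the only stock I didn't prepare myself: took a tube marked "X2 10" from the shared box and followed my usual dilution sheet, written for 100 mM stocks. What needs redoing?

Only the xylobiose series needs redoing. "X2 10" very likely means 10 mM, so your sheet would have put a tenth of the intended concentration in every well. That moves the series down into the nearly linear part of the curve, explaining both the low rates and the missing plateau. The unchanged xylotriose and xylotetraose rows clear the enzyme and DCIP mix, so keep those results.

Before pipetting anything, divide yesterday's xylobiose concentrations by ten and overlay the points on last month's curve. They should fall along its lower end. Expect a tenfold drop at the low concentrations and a smaller one at the top, where the old curve was leveling off. Ask the tube's owner about the units too, since 10 mg/mL would be about 35 mM and give only about a threefold drop.

For the repeat:

- Make your own 100 mM xylobiose, which is 28.2 mg/mL, and use your usual sheet and replicates.
- Include blanks without sugar and without enzyme, plus one or two xylotriose concentrations to link the plates.
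- Add a few wells comparing the shared tube with a tenfold dilution of your fresh stock, pipetted identically and ending up below Km. Matching rates confirm that it is 10 mM.

If the fresh stock restores the curve but the shared tube doesn't match that dilution, treat the tube as an unknown and discard yesterday's row. If the fresh stock is also slow, check last month's stock and calculations.

Once 10 mM is confirmed, yesterday's points are usable at their corrected concentrations. Their initial slope, divided by enzyme concentration, gives kcat/Km, so you can skip the full repeat if that is all you need. Separate values for kcat and Km still require the higher concentrations. Write the units on the tube before it goes back in the box.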